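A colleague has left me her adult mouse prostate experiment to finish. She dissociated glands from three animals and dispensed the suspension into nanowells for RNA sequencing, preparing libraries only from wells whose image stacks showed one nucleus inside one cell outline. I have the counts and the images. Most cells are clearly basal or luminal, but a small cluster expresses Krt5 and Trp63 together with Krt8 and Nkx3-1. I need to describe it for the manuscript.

Basal and luminal cells touch, so with droplet data I would suspect pairs that had survived digestion. Those can lift estimated doublet rates to something like 30%, even in sorted material, and I would compare the cluster with a synthetic blend of its parents before labeling it.

Here, though, every library came from a well seen to contain a single cell. An attached pair would have shown two nuclei and been excluded before sequencing. Imaging-verified isolation is the confirmation I would otherwise be requesting. I have no reason to impose a high assumed doublet rate, which could cost me real cells, so I'll annotate in the normal way.

First, I'll join the counts to the well records and apply our standard filters for library size, detected genes and mitochondrial fraction. The routine background check against the negative control wells belongs here too.

Second, I'll normalize, select variable genes and cluster, making sure the group holds together over a reasonable range of resolutions. I'll also see whether all three animals contribute, since something confined to one preparation deserves a narrower claim.

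Third, I'll score cell cycle and dissociation stress, as I do for every cluster, so the description reflects any contribution from either.

Fourth, I'll compare its expression with the basal and luminal populations, treating animals as the replicates. I'll plot both marker sets cell by cell, because a cluster average could hide two subgroups.

Finally, I'll report its frequency in each mouse and put representative well images beside the expression plots. The methods section will state how wells were selected.

Provided it passes ordinary quality control, I'll describe it as a population co-expressing basal and luminal markers. Whether these cells give rise to either lineage is a separate question that would need tracing, so I'll leave the word "progenitor" out.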